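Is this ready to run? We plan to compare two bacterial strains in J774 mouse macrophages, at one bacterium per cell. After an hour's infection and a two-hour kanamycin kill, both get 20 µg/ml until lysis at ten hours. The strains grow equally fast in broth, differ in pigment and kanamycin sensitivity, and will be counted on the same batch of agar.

People often fear overwhelming the monolayer, but at one bacterium per cell I wouldn't delay for that.

I would delay over the long exposure to a treatment that you assume stays outside. Macrophages continually swallow fluid, probably carrying dissolved substances to the organisms supposedly sheltered within, and equal exposure does unequal harm when susceptibility differs. Your more kanamycin-sensitive strain stands to lose more colonies, and you would credit the macrophages with clearing it.

A maintenance dose of 20 µg/ml can produce that false difference in seven hours, even when it hardly kills in medium alone, so take it out. Confirm that your kill dose eliminates both strains within two hours. Follow it with three warm washes, lyse baseline wells, and continue in medium with no antibiotics, including penicillin and streptomycin. Then add supernatant plates after washing, partway through and at ten hours, to check that extracellular bacteria remain a small fraction of each well's lysate count.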